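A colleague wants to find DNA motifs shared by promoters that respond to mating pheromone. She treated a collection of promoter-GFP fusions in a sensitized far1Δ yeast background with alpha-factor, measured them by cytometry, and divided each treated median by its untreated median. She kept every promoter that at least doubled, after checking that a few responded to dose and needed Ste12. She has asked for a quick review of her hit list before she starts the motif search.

The motif search should wait, because this list may include many unregulated promoters. Pheromone can lift reporter per cell three- to fourfold regardless of promoter, even without Far1, and that rise also depends on dose and Ste12. She should subtract treatment-matched autofluorescence, divide by linear side scatter, and recalculate the ratios. Matched PGK1 and TDH3 reporters, treated alongside, must land near one for that correction to be trusted. Dividing each raw ratio by theirs provides a cross-check. She should then search only promoters that stay clearly above one and are confirmed by mRNA.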